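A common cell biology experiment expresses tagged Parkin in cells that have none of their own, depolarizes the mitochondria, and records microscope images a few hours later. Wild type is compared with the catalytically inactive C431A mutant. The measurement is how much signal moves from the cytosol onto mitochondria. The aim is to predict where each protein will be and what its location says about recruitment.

Start with what produces the signal. Roughly, mitochondrial Parkin equals S × f × n, where S counts phospho-ubiquitin sites, f is their fractional occupancy, and n is the number of Parkin molecules brought to each occupied site.

Wild type increases S by depositing ubiquitin for PINK1 to phosphorylate. C431A cannot, so with HA or monomeric GFP, S stays small, n is one, and recruitment is poor. Dimeric GST or oligomeric Ash raises n and may raise f through avidity. Inactive Parkin can then accumulate visibly without feedback. This explanation is likely but unproven, and the evidence comes from overexpression in one cell line.

It follows that you must check the tag before inferring anything about catalysis. Compare wild type and mutant with both kinds of tag, including vehicle controls. Add A320R, which disrupts phospho-ubiquitin binding and should abolish the rescue.

Multiplying contacts also stabilizes brief interactions. Pair Ash-C431A with an E2 fused to tetrameric Azami-Green, and a transient partner can form mitochondrial foci. Those foci establish binding, while activity needs a ubiquitination assay.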